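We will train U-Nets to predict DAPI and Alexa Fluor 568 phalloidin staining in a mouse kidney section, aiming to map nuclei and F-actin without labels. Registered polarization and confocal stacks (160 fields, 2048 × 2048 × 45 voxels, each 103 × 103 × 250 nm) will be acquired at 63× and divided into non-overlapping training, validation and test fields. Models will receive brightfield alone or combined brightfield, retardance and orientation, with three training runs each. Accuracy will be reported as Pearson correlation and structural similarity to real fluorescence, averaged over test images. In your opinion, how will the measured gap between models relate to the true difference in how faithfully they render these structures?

Pearson correlation pools intensity agreement over all pixels, and structural similarity averages it over small windows. Both reward getting the background and broad tissue layout right, and neither counts objects.

Could a model lose or invent nuclei and still score well? Each field is about 210 µm across and probably holds a few hundred nuclei. As a rough estimate, omitting one in twenty from an otherwise perfect prediction lowers correlation by only 0.03, and structural similarity changes only in the few windows affected. Blur, noise and variation between training runs can move the scores as much. Fine actin is similarly outweighed by bright brush borders. These errors need not cancel between models, because local structure is where retardance and orientation are most likely to help.

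The measured gap may therefore rank the models correctly, but it is likely to understate differences in rendering individual structures, and a near tie would not establish equal fidelity. Segment the real and predicted nuclei, report missed and invented ones for each run, and compare actin continuity in matched regions.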